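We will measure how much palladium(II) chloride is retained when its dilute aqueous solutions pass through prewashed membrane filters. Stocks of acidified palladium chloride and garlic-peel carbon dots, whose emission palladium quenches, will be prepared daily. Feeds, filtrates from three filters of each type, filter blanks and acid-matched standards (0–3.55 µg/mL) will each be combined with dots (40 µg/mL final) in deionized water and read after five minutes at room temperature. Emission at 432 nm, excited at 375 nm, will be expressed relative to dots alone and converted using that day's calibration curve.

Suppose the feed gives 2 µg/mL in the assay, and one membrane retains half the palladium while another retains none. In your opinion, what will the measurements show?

I'll start with what separates a filtrate from a standard, apart from its palladium. Both contain the same day's acidified stock and dots, and both wait five minutes at room temperature. The dots-alone reference may differ in acidity, but it divides samples and acid-matched standards alike, so that difference cancels.

What if quenching is still developing, or reversing, at five minutes? I don't need equilibrium, because a filtrate should follow the same time course as a standard of equal concentration. Only unequal waiting fails to cancel. Even if the response were still growing in proportion to time, a fifteen-second slip would give an error of roughly 5%. Binding to accessible surface groups is probably levelling off by then, making it smaller. To create or hide a twofold difference, I would need timing errors of minutes or an implausibly abrupt decay.

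The other difference is that the filtrate has touched a membrane, which could release fluorescent material or consume acid and thereby change the palladium's form. Prewashing should remove most extractables, and the filter blanks would reveal remaining fluorescence or quenching. An ordinary washed membrane is also unlikely to neutralise enough of an acidified feed to matter. I see nothing here approaching the effect of removing half the metal.

I expect the measurements to show the retention as it is. The feed and the non-retaining membrane's filtrate should be equally quenched, both reading about 2 µg/mL in the assay. The other filtrate should be brighter, though still dimmer than the zero standard, and read about 1 µg/mL. Its emission need not be double, since the curve does the conversion. Filter blanks should read near zero, and the calculated retentions should be about 0% and 50%.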